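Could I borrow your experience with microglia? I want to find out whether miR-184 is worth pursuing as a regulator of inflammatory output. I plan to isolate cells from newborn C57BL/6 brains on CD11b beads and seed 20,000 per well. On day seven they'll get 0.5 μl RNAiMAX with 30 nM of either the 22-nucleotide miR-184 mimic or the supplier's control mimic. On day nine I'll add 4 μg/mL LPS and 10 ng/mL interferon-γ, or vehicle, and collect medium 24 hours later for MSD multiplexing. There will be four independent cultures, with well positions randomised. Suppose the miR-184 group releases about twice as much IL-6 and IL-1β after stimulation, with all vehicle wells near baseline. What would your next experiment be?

The choice of follow-up depends on whether anything besides miR-184 activity could separate the two groups. CD11b beads engage an integrin and can be engulfed, while plastic and culture medium alter microglial state, but these exposures are shared. RNAiMAX can stress endosomes and, with this high LPS dose and interferon-γ, may favour IL-1β release. It too is matched, so it cannot by itself explain a twofold difference.

The RNA has a possible second job as an innate immune ligand. However, a 22-nucleotide duplex is a poor trigger for sensors of long double-stranded RNA, and the control supplies the same dose of similar material. Sequence-dependent TLR7 stimulation remains possible, but it would have to double the response to an already strong stimulus while leaving vehicle wells near baseline across the cytokine panel. Silent priming is not excluded, although it is less likely than ordinary mimic activity.

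Lipid and RNA could also affect survival. Dying cells can release IL-1β, but leakage would not readily double IL-6, which is secreted as it is made. Cell number alone would require roughly twice as many cells in the miR-184 wells, a conspicuous difference that is unlikely after equal seeding and matched transfection. An endpoint nuclear count and LDH measurement can accompany the next run.

The result would therefore justify pursuing miR-184 as an enhancer of stimulated cytokine output. The next experiment should be loss of function, because a mimic at 30 nM shows what excess miR-184 can do, leaving the endogenous role open. Compare a miR-184 inhibitor with its chemistry-matched control under the same stimulation, confirm endogenous expression by qPCR, and measure Il6 and Il1b transcripts alongside secretion. Include the original mimic and a seed-mutant version to connect the effect to target recognition. Lower output with the inhibitor would support endogenous regulation and warrant a search for targets.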